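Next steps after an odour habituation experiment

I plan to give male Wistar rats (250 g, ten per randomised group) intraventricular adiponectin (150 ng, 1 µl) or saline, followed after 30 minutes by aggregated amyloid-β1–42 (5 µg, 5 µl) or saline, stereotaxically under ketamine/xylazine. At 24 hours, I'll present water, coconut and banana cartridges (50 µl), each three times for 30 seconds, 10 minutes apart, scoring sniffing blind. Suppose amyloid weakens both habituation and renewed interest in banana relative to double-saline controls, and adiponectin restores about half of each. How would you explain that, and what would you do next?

Let's sketch the control curve first. Sniffing falls as coconut is repeated, then rebounds when banana arrives. The fall requires detecting and remembering an odour, and the rebound requires noticing that the next one differs. Amyloid flattens both, and adiponectin brings both partway back.

Could the operation explain this? A day after ketamine/xylazine and 6 µl of intraventricular fluid, rats may still be subdued. But our double-saline controls have had the same anaesthetic, surgery and volume, and they show the stronger habituation and rebound. The procedure would have to affect the randomised groups very differently to create this pattern, so it is an unlikely explanation.

We should also ask whether amyloid reduces smell or general interest, as opposed to memory alone. The raw curves help here. Normal sniffing on the first coconut presentation, followed by little decline, would favour impaired habituation memory. Little response to coconut compared with water would suggest a sensory or motivational contribution. Either is plausible, and this affects which function we say was protected without removing the treatment effect.

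Our likeliest explanation is that amyloid acutely disrupts odour habituation and discrimination, and adiponectin pretreatment partly protects them. Reduced inflammation or preserved synaptic function through adiponectin receptors and AMPK are reasonable candidate mechanisms. Because adiponectin came first, we have evidence of prevention, with reversal still untested.

Next we would check that the adiponectin-only group resembles controls, then add an odour detection test and an open field to locate the behavioural deficit. We would examine inflammatory, synaptic and AMPK markers in the olfactory bulb, piriform cortex and hippocampus. A dose series would show whether protection can exceed half, AdipoR1 knockdown would test the pathway, and dosing after amyloid with later testing would address reversal and durability.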